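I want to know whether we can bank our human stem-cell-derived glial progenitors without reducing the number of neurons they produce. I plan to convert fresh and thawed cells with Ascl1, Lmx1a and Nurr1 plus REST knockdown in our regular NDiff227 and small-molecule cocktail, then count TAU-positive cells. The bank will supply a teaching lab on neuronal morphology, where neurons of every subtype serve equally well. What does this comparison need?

These cells and factors make me think about the medium first. If I wanted dopaminergic neurons, I would move to cocktail-free B27/Neurobasal, because our regular medium leaves only a few percent of neurons positive for tyrosine hydroxylase, about a tenth or less of what that recipe gives. A TAU count would conceal the shortfall.

But the class can use any neuron, and overall neuron yield is similar in the two media. TAU measures exactly what I care about. Switching would bring a subtype benefit I have no use for, along with more leftover dividing cells. Our regular medium is also the one the banked cells will be converted in, so it is the right place to test them.

That leaves an ordinary comparison of fresh and frozen cells.

First, I will divide each of several independent progenitor batches, freezing one portion and keeping the other in culture. I will keep the freeze short and match time in culture as closely as I can.

Second, I will record viable recovery after thawing and plate equal numbers of live cells. That lets me separate cells lost in the freezer from survivors that convert poorly.

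Third, I will give both groups the same virus lots and doses, the same induction, and the same NDiff227 with cocktail and growth factors. I will mix their positions across the plate.

Fourth, I will fix everything on the same day of conversion, code the wells, and count TAU-positive cells with neuronal morphology. I will divide by live cells plated, average the replicate wells, and compare thawed with fresh within each batch.

Before starting, I will agree with the instructor on how many neurons a coverslip needs. If thawed cells meet that number and stay close to their fresh partners, I will bank them and carry on with our regular medium.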